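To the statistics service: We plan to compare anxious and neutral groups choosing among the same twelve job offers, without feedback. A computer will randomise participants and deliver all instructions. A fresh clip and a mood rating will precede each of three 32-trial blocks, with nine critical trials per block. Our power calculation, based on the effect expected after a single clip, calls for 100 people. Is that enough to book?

Reply: Experimenter influence is the usual worry, but automated assignment and instructions leave little room for it. I am more concerned that you have borrowed a first-exposure effect size for a design built on repetition. Maintaining a treatment often fails to maintain the response. Fruit flies in which cold has halted yolk production resume it weeks later while still cold, probably because the arrest weakens.

Here the clips supply the continuing treatment, and your calculation assumes that choices stay equally responsive. You risk an underpowered study and a false negative.

Re-induction can preserve reported mood while the choice effect collapses, for reasons still unknown. If each block retains 45% of the preceding block's effect, your average is (1 + 0.45 + 0.20)/3, or 0.55 of the initial size. Recruitment scales with the inverse square, giving about 330 people. Even 70% retention requires nearly 190. Treat these as planning figures, and book 100 only after moving all 27 critical trials into the first block and preregistering that contrast.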